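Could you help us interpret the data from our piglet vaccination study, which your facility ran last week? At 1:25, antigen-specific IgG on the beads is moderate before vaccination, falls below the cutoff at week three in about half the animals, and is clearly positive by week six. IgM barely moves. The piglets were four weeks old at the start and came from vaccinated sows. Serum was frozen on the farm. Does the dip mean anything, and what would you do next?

The dip most likely marks maternal antibody fading before the piglets' own response takes over. Colostral IgG from vaccinated sows explains the starting signal, and with a half-life of roughly two to three weeks, moderate levels can easily fall below cutoff by week three. Maternal antibody cannot rise again, so the week six increase indicates an active response, to the vaccine unless there was also field exposure.

Flat IgM is not worrying, since its peak at around 7 to 14 days could fall between your bleeds. However, prompt freezing preserves complement, which at 1:25 may block detection of weak IgM and IgG and deepen the dip.

I would first plot each piglet separately, grouped by litter. If those starting highest finish lowest, maternal antibody may be blunting the response. Then have all three bleeds from a dozen animals, including some that dipped, rerun on one plate in fourfold dilutions from 1:25. Titers compare better than single readings, and this also checks for a plate effect or high-antibody signal suppression at 1:25.

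Dilution may not uncover weak IgM, so include aliquots heated at 56°C for 30 minutes to inactivate complement, with cutoffs from identically heated negative sera. Heating does not help in every assay or species, so adopt it only if it separates weak positives from negatives better.

Test any unvaccinated penmates too. They should keep declining, whereas a rise suggests infection. Without them, use an antigen absent from the vaccine, if one is available.

Next time, include unvaccinated littermates and add bleeds at days 7 and 14, and after any booster. If maternal interference appears, compare vaccination two to three weeks later, bearing in mind that piglets may already be poorly protected during the dip.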